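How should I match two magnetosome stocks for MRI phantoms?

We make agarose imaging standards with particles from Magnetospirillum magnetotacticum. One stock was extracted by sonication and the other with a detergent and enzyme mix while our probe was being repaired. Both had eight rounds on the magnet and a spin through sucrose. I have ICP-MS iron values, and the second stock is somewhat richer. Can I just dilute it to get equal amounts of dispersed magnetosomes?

Check for whole bacteria before you dilute. Enzymatic treatment tends to leave more of them, and neither a magnet nor 60% sucrose reliably removes them. Your richer stock could actually hold fewer free particles, because ICP-MS includes everything inside those cells, where magnetite may make up only 25–45% of the iron.

If you saved samples from before and after lysis, count them using a permeant DNA stain. Call the fraction remaining u, and work out:

Total iron / free particle iron = 1 + k × u / [f × (1 − u)].

Try 0–1 for k, the recovery of cells relative to particles, and 0.25–0.45 for f, the magnetite fraction, though your strain and medium may shift it. At k = 1, leaving one cell in ten puts you about 25–45% high. These are theoretical figures, so do not base a dilution on them.

Look through plenty of low-magnification TEM fields. You can also sonicate and rewash a sample beside a wash-only control, watching for extra iron loss as cells disappear. If cells are present, sonicate the stock cold in pulses, repurify and reassay. Once both stocks are clear, matching by iron is fine.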